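A microbiologist would naturally assume that a drug given far above its growth-stopping dose in broth will also work in serum. Yet targocil, which blocks export of a wall polymer in Staphylococcus aureus, can fail to stop that polymer accumulating in serum. Nobody knows why.

Wheat breeders face something similar. Lines that withstand the fungal disease bunt outdoors can succumb after artificial chilling and greenhouse growth, probably in part because prolonged cold weakens their defences. In both cases, the artificial test exaggerates vulnerability.

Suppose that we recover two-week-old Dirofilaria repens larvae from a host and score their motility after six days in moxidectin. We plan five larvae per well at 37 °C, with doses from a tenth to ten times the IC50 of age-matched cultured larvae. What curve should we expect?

These doses carry a laboratory-made sensitivity over to naturally developed organisms, which are often tougher. Culture corresponds to the broth and greenhouse, and the host to serum and field. Suspect a flat curve, easily mistaken for an inactive drug.

That is unconfirmed for this species. In its relative heartworm, however, cultured larvae are motile but stunted, and host rearing raises the moxidectin IC50 from about 0.3 µM to roughly 50–65 µM. Allow for a similar gap:

1. Extend the series two to three logs above the cultured IC50, keeping one dose near it.
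2. Check the top doses for precipitation in complete medium, and match the vehicle control to the highest solvent level.
3. Run cultured larvae alongside to measure the shift.
4. If immotility never reaches 50%, report the IC50 as above the highest usable dose.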